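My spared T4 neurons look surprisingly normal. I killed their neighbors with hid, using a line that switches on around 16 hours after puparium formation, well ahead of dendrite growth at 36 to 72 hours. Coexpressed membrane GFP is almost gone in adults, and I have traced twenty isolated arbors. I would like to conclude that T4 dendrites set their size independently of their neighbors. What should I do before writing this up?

Confirming ablation in adults is customary, but it cannot show what growing dendrites touched. Death and clearance can take days, so about half the neighbors' membrane signal might remain late in your growth window.

Add a driver starting near 0 hours. For both lines, image at 36, 54 and 72 hours, dividing mean GFP by mean neuropil counterstain within matched regions. Calculate loss as 1 − (mean ablated ratio / mean age-matched control ratio). Prefer the line that clears most during growth without disrupting the neuropil, then retrace. Larger arbors would suggest that lingering neighbors masked an effect.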